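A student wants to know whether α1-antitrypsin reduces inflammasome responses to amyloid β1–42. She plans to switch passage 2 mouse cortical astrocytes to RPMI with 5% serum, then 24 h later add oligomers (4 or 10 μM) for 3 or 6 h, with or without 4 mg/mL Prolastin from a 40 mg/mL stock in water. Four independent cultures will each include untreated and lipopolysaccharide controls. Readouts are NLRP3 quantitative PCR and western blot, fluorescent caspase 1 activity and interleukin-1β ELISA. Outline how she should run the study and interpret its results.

I first wonder whether 4 mg/mL Prolastin could injure astrocytes and so mimic suppression. That is roughly 75 μM, comparable to human plasma during an acute-phase response, and exposure lasts only 3 or 6 h. Explaining a substantial fall in the readouts would take substantial cell loss or metabolic depression, which seems unlikely. LDH release and ATP measurements in parallel wells would check this and reveal any amyloid toxicity.

Next I ask what else differs between paired wells. The stock makes up a tenth of the volume, diluting the medium and serum and bringing formulation salts. Plain water would not match it exactly: it lowers osmolality by about 10%, whereas those salts offset the dilution. I expect a modest effect, since hypotonic NLRP3 activation generally needs a much larger drop, but protein-free ultrafiltrate of the stock would make a good vehicle.

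Prolastin also raises the medium's protein content roughly threefold, so assay background might not cancel. Washing before lysis largely removes that concern for caspase activity and blots, and recovery of spiked interleukin-1β will show whether the ELISA is affected.

I would therefore run the study as planned, adding Prolastin-only wells and matching both vehicles throughout. She should confirm astrocyte purity, use one oligomer preparation across each culture's conditions, and include lipopolysaccharide followed by ATP, since lipopolysaccharide alone mainly primes. I would compare amyloid's increase over its matched control with and without Prolastin, within each culture, dose and time. Lower NLRP3 RNA and protein would indicate reduced priming, while lower caspase 1 activity and secreted interleukin-1β would support reduced inflammasome output. With viability preserved, those results would show that Prolastin dampens the response, leaving open whether it acts on the cells or on the oligomers. If amyloid alone induces nothing, she cannot judge inhibition.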